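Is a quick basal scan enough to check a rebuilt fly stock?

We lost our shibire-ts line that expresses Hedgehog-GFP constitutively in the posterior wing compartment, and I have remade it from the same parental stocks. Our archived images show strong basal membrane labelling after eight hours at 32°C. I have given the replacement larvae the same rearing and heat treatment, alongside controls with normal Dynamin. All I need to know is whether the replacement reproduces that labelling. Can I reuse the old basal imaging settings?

Both your original and replacement stocks express Hedgehog-GFP constitutively, and that shared history makes your plan sound. Basal membrane accumulation is the expected result when Dynamin is blocked for eight hours in tissue that has been making the protein all along.

Basal imaging becomes misleading when someone uses that pattern to decide where newly made Hedgehog will be. Protein induced at the start of the block forms apically biased puncta without the basal buildup, so a basal scan misses much of it. You are comparing identical expression histories and making no claim about the protein's age, so that problem does not arise.

Go ahead with the archived laser power, gain and depth range. Fix promptly after removing larvae from the heat, since cooling may partly release the block. Locate the basal surface in a quick XZ view, then image several discs from each group at matching depths. Look for membrane outlines resembling the archive and exceeding those in your normal-Dynamin controls. If you find them, record that the rebuilt stock reproduces the basal accumulation.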